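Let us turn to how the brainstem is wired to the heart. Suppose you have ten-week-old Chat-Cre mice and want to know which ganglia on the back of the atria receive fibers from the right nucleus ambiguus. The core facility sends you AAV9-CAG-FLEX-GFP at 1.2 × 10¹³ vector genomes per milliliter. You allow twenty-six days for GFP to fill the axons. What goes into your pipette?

Most of you would take the virus neat, reasoning that the heart is a long way off. Your mice might look splendid for a fortnight. Yet AAV in this part of the medulla has been reported to bring on sudden toxicity at two to three weeks, and you need nearly four.

So remember this above all: dilute it tenfold. Three microliters in twenty-seven of cold sterile PBS gives you 1.2 × 10¹² per milliliter. Put fifty nanoliters into each of three spots, about three hundred microns apart along the nucleus, and wait five minutes before lifting the pipette each time. Multiply titer by volume, and you have given 1.8 × 10⁸ genomes.

You then get your brightness at the staining bench. Use antibodies against GFP and PGP9.5, and suppress background in your sections with 0.1 percent Sudan Black.

We know neither why the toxicity happens nor how often, so treat this dose as a starting point. Try each lot for the whole twenty-six days, with stopping criteria fixed, watching weight, breathing and activity daily.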